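When several sources feed one reading, assigning it all to one source exaggerates that source, particularly if it is minor.

Cysteine analysis provides an example. Cells hold some of this amino acid free and some reversibly tied to pyruvate. A common capping reagent traps the free portion, drawing out the tied portion as it does so. The supposed free concentration therefore includes cysteine that was not free in the cell.

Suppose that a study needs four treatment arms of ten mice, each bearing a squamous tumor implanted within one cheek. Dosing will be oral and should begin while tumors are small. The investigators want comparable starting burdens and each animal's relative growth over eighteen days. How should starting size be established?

A small target inside similar material invites the same mistake. Calipers would combine tumor, the counterpart of free cysteine, with muscle, the counterpart of the tied pool. Burdens would look larger and relative growth smaller. Omitting a reagent stops the release of bound cysteine, but muscle is always present, so it must be subtracted.

Do not enroll or stratify on cheek caliper readings near 100 mm³. They often represent almost no tumor, even with blinding and duplication.

1. Before allocation, take cone-beam CT scans without contrast, using 0.2 mm voxels.
2. Register each head to its mirror image and subtract the healthy side automatically. Inspect the overlays.
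3. Rescan repositioned mice, and require baselines above the detection floor and well above rescan error.
4. Randomize within blocks of imaged volume, and scan again for relative growth.
5. If imaging is unavailable, randomize on a fixed day and replace fold-change with later absolute volume.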